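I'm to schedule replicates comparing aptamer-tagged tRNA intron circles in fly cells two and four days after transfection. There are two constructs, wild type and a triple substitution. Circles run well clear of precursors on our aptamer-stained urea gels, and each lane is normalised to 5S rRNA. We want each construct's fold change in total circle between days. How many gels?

Uneven loading is the obvious worry, but the 5S normalisation covers that.

I will be running slightly different sequences side by side, and molecules of equal length can travel differently. A few substitutions can slow these circles without changing the junction, and one junction can give a doublet, probably through folding or modification. That would mislead me if I inferred cut sites from band positions without sequencing.

But position never enters my answer. I'm dividing a construct's total circle signal on day four by its own total on day two, and that ratio is the same wherever the bands sit.

So I'll book three independent transfections and one gel for each, with all four samples together, and quantify total circle as usual.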